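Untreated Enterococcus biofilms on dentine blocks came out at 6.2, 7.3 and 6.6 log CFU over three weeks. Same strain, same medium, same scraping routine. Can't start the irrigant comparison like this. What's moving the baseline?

My best bet is the dentine itself. Blocks from different teeth or root levels differ in tubule density, sclerosis and smear layer, which changes both colonisation and how many cells a scraper can reach. Cut them to one size, polish alike, and treat with about 2.5% hypochlorite followed by 17% EDTA for three minutes each. Neutralise with thiosulfate, rinse thoroughly and autoclave in water.

Recovery comes next, since even consistent scraping misses cells in tubules. Try three gentle dip rinses, then five minutes in a sonic bath in 1 mL saline, vortexing for 30 seconds before and after. The third candidate is culture timing, so fix the starter age, feeding schedule and harvest time, and verify an inoculum of about 10^7 CFU/mL.

To separate these, grow six blocks, two from each of three teeth, from one inoculum. Scrape and count, then sonicate each block and count again. Totals that differ by tooth implicate dentine, while variable scrapings with steady totals implicate recovery. If everything agrees, look at weekly culture differences.

You can start even if some drift remains. Spread blocks from each tooth across treatments, include every irrigant and at least three saline controls in each of three runs, and calculate log reductions against that run's controls, with run and tooth included in the analysis.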